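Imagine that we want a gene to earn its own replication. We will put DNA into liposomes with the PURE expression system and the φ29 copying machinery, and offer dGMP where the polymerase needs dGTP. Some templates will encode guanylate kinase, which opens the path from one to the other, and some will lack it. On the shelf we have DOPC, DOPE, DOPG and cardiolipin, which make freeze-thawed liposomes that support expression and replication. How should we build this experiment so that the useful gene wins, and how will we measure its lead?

You might reason that nucleotides are charged, so each liposome keeps what it makes. The kinase produces dGDP, an enzyme already in PURE turns that into dGTP, and only the local DNA should profit. Indeed, kinase-free templates left by themselves do not replicate. But put their liposomes among producers and they replicate substantially. The producers still win, by a reduced margin. Nucleotides probably leak through the membrane, although fusion or short-lived ruptures could spread contents too.

Would less DNA solve it? Dilution makes two genotypes less likely to land in one compartment. This cross-feeding, however, happens even when we package them in different tubes. So we change the membrane.

First, combine DOPC, DOPE, DOPG, cardiolipin and cholesterol in the molar proportions 35 to 25 to 8.5 to 1.5 to 30. That 30 percent cholesterol is the thing to remember from today.

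Second, coat your beads with this mixture and use them fresh. If they sit at minus twenty degrees Celsius for more than two days, the reaction can suffer.

Third, form one liposome population for each template, and complete the freeze-thaw steps while they are apart.

Fourth, mix them one to one, with DNase outside, and incubate. Alongside, incubate the inactive population by itself.

Fifth, use template-specific qPCR to count copies at the beginning and the end, and divide end by beginning. The active template's fold increase over the inactive template's is its lead. If the inactive template grows more in company than alone, you are seeing cross-feeding.

What does cholesterol buy you? In one round of this mixture, the lead becomes roughly twice as large. Inactive DNA still amplifies somewhat, because gene and benefit are only partly reconnected. And the active template is also favored when you mix the DNAs before loading. So when you build this selection, begin with fresh membranes containing 30 mole percent cholesterol.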